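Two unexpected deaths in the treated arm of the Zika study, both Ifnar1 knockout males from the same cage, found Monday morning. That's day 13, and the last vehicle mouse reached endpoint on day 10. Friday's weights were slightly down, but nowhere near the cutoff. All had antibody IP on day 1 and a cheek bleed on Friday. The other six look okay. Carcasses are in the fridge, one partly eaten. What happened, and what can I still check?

My best bet is delayed Zika disease. A single antibody dose can suppress viraemia while virus persists in the brain, postponing illness until after the controls have died. Friday's dip may have begun a weekend decline.

1. Test brain and spinal cord by RT-qPCR against the vehicle mice, with spleen for comparison. High CNS loads with encephalitis would support breakthrough. Any serum from Friday can show whether these two had low antibody levels, suggesting a missed IP dose or rapid clearance. If levels were good but virus is abundant, sequence the envelope gene for escape.

2. A cage problem comes a close second. Today, check for a blocked water supply, flooding and food access, and read the weekend log. Look for fight wounds on the rump and genitals. The partial eating was probably scavenging.

3. Bleed complications are less likely, since they usually show within hours. Look for a cheek or neck haematoma, and check the volume taken and when both were last seen alive.

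Necropsy both today, ideally with your vet. Freeze half of each brain and the other samples at minus 80, and put the remaining halves in formalin. PCR tolerates autolysis better than histology, though a negative won't be conclusive.

Weigh the six survivors daily and check twice daily for hindlimb weakness, including weekends. Don't count them as protected yet, since neurotropic viruses can rebound weeks after dosing. This varies between models, so check yours by following them for two to three months, if your protocol allows, then testing their brains by RT-qPCR. Report both deaths and keep them in the survival analysis.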